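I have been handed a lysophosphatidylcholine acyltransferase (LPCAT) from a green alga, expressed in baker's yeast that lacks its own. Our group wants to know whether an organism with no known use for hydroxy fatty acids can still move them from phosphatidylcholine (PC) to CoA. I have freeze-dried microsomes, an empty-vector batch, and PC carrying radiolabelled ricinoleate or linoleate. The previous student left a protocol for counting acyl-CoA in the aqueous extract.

Above all, I must count the free fatty acids in the chloroform phase and add them to the acyl-CoA. The enzyme is algal, but the membranes come from yeast, whose thioesterases split ricinoleoyl-CoA roughly five times faster than oleoyl-CoA. Albumin (BSA) shelters ordinary C18 acyl-CoAs but hardly shelters this one, and an unlabelled acyl-CoA trap will not save it. The inherited protocol could therefore report almost no ricinoleate transfer from a very active enzyme.

That expectation comes from plant LPCATs, and the ricinoleoyl-CoA intermediate is inferred, so I will check my own material. I will begin by incubating each acyl-CoA with empty-vector microsomes at my working BSA concentration to see how much survives.

For the assay, I will deliver 9 nmol of labelled PC to dried microsomes containing about 40 µg protein. I will add 200 nmol CoA, 1 mg BSA and 10 nmol unlabelled oleoyl-CoA in 100 µl phosphate buffer, pH 7.2, and allow an hour at 30 °C.

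After extracting with acetic acid and chloroform/methanol, I will keep both layers and the protein precipitate, where most acyl-CoA sits. The chloroform layer goes onto a thin-layer plate so that I can count each free acid. The aqueous layer and protein get three chloroform washes, followed by saponification, acidification, extraction, separation and counting.

For each acyl group, nmol transferred equals acyl-CoA dpm plus free acid dpm, minus the matching empty-vector dpm, all divided by dpm per nmol.

A phospholipase could also produce free acid, so parallel tubes will receive the CoA scavenger dithionitrobenzoic acid (DTNB) in excess over free thiols. Both products should drop to traces if release needs CoA. Leaving CoA out would only about halve release, since thioesterases regenerate it from the oleoyl-CoA. If the controls behave, I can compare the two totals.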